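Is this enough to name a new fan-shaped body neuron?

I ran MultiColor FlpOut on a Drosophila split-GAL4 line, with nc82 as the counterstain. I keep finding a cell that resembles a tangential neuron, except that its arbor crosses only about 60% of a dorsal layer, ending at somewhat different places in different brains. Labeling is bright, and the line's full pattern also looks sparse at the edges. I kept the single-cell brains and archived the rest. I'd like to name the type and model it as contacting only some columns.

Every one of your examples comes from the same split-GAL4 line, and their endpoints vary. A line can apparently truncate the arbors it labels, so you may be seeing an ordinary tangential neuron that grew short. Brightness only argues against missed branches. The full pattern and any further brains carry the same driver and would repeat the defect. If the cell normally spans the layer, your model would omit about 40% of its width.

Here is how I would settle it.

1. Express each arbor's width as a fraction of the layer, and map its ends on nc82. Ends that ignore anatomical boundaries add to the concern, but tidy ends would not clear the line.
2. Reopen the archived brains and measure any known types. Compare those with the same types in other lines. Finding several shortened only in yours points to the line.
3. Get an independent view of the candidate, which matters most. Use another driver, ideally sharing neither hemidriver, with identical reporter and staining, or search a connectome from another genotype. Match on soma, tract and arbors outside the fan-shaped body. Searching for a 60% arbor would assume the answer.
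4. Keep the partial arbor if it appears there too, and switch to the full extent if the matching cell spans the layer. With no match, state that the coverage is particular to this line and may be an underestimate, and simulate both versions.
5. Give both cell and line counts, and call the type putative while it rests on one line. Shortness alone should not earn a name, and neither should rarity under stochastic labeling. Elaborate projections to different targets would be more persuasive.

Plenty of neurons, including columnar ones, really do cover part of a layer. Truncation is supported only by qualitative observations of one line, and toxicity is an untested explanation, so let your own comparisons decide.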